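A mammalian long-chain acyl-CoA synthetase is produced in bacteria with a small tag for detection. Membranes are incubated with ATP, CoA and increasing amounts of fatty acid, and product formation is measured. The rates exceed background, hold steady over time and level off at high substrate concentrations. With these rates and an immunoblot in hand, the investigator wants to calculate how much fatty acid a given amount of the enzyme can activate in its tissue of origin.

Each measured rate arises from bacterial background plus turnover by the recombinant protein:

r = b + E × k × S / (Km + S).

Here b is background, E is enzyme amount, S is fatty acid concentration and k is maximal activity per enzyme. Both k and Km belong to the construct, including its tag.

Turnover requires the small C-terminal domain to close against the main domain. Residues added there probably interfere, although this explanation is inferred from a bacterial structure. For human ACSL6, the cost can be about tenfold relative to N-terminal tagging.

Suppose a tag multiplies k by a factor f. Then:

(r − b) / E = f × k(native) × S / (Km + S).

This is an equally good hyperbola whether f is 1 or 0.1. Fitting recovers only the product f × k(native), so replication cannot expose the loss. Nor can matching a published enzyme that carries the same f. Finding the native value requires another construct, which leads to this procedure:

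1. Preserve the C-terminus. Place His6 and a short linker after the start codon, then the entire protein and an immediate stop. Keep the N-terminal segment, whose deletion changes kinetics.
2. Express untagged enzyme to define f = 1, along with any C-tagged version of interest. Use separate cultures, since mixed dimers may suppress activity.
3. Obtain b from empty-vector membranes.
4. Obtain E with one anti-ACSL antibody, adding the 70 and 140 kDa bands.
5. Avoid inhibition and depletion by using about 0.1 mM Triton X-100, ATP titrated within 1–20 mM, and conversion below 20%.
6. Fit (r − b) / E for each construct, letting Km vary too. Carry untagged parameters into tissue calculations if the tagged ones differ.

The evidence is sparse and inconsistent across labs, so determine f for your own enzyme through this comparison instead of assuming 0.1.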